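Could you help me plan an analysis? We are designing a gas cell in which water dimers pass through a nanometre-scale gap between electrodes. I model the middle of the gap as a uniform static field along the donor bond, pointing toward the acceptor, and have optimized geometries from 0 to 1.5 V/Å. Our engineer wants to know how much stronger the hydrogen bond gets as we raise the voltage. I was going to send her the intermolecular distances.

Send her binding energies. The contact length in a water dimer can plateau while the field polarizes the donor and strengthens binding, so distances could hide the effect.

1. At each field, optimize the same conformer and calculate harmonic frequencies with CCSD/aug-cc-pVTZ, disabling automatic reorientation.
2. Optimize a lone water molecule in that same field, with its dipole aligned. This is essential, because a zero-field reference counts each molecule's own stabilization as binding.
3. Calculate CCSD(T) energies, extrapolating the triple- and quadruple-zeta correlation energies as (64E₄ − 27E₃)/37.
4. Report D(F) = 2E_water(F) − E_dimer(F), noting that it includes deformation and reorientation costs. Larger values mean stronger binding.
5. Support D with the donor O–H stretching shift, ν(F) − ν(0), using the lone molecule's shift as a control.

Above roughly 0.5 V/Å, expect a growing red shift to track binding qualitatively. Near that field, the stretch can shift red while binding stalls or slightly weakens, so add points there and let D decide. These results will describe isolated pairs and may not apply if liquid condenses in the gap.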